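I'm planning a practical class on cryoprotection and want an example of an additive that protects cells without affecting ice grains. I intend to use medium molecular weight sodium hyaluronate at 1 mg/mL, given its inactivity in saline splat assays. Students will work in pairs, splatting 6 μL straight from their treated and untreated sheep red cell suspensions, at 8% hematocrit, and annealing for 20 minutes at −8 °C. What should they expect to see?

You are carrying a verdict of "inactive" from a plain solution over to a richer mixture. Such verdicts don't always travel, because an added component can change how the first one behaves.

Your students' drops will contain red cells, and in this particular combination the treated grains are likely to be smaller, perhaps by 40%. The evidence is modest and the cause unproved. An answer sheet predicting no difference could have them treating a real effect as bad technique.

Teach instead that a cryoprotectant with no activity in a cell-free assay can still inhibit recrystallization when cells are there. Give each pair four tubes: saline, polymer in saline, washed cells, and polymer with washed cells at the same hematocrit. Rehearse it yourself with three independent preparations. Have the class average the ten largest crystals per field and calculate treated over untreated size. They should find a ratio near one without cells and clearly lower with them, and report it as cell-dependent inhibition that might contribute to protection.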